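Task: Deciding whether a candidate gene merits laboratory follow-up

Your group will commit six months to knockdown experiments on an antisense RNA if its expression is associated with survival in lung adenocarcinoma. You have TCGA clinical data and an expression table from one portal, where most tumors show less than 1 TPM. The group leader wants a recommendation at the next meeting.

The usual approach is to fit one model and proceed if it is significant, but that lets the choice of download decide the project. For sparsely read genes, accepted pipelines may show correlations of just 0.4 or thereabouts, and the hazard ratio can move either way. Evidence on how common this is remains sparse, so examine your candidate.

1. Get GDC STAR and legacy RSEM values from UCSC Xena, and do not log them again. Check provenance, because another portal may simply redistribute your existing table.
2. Fix the primary source before viewing survival.
3. Retain shared patients, matching primary tumors by aliquot where possible.
4. Record Spearman and Pearson correlations and median-split agreement, against a chance level of about 50%.
5. Standardize each source within this set, using (x − mean)/SD, and fit continuous Cox models with identical covariates and strata.
6. Bring the agreement statistics, both hazard ratios and their intervals to the meeting.

Similar estimates supporting an association strengthen the case for proceeding. If conclusions differ, present the primary estimate as processing-sensitive and seek an independent cohort before committing.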